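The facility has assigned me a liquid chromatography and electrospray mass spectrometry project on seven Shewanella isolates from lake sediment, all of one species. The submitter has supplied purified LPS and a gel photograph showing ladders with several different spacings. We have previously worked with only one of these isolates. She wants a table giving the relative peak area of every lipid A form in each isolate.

My column will see only the lipid A that hydrolysis frees. If one isolate cleaves poorly, normalizing its peak areas will conceal the low yield and may describe a biased fraction. Different ladders hint at different cores, although that explanation for resistance remains unproven.

I will pilot all seven, with the familiar isolate as the control, using 1% acetic acid and 1% SDS at 100°C for sixty minutes. Each gets three lanes on a silver-stained gel: treated, equally loaded untreated, and tenfold-diluted untreated. I want the treated ladder fainter than the diluted one, meaning roughly nine-tenths or more has cleaved.

For failures, I will double both reagents, and double them again if required, withdrawing hourly aliquots for four hours at each level. Each isolate then gets its mildest effective treatment, with thorough SDS removal before electrospray.

Any escalated profile must agree with one from separately purified LPS heated in 1 M acetic acid at 100°C for 1.5 to 4 hours. Running the control at both strengths will reveal acid damage, and the table will state the conditions used.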